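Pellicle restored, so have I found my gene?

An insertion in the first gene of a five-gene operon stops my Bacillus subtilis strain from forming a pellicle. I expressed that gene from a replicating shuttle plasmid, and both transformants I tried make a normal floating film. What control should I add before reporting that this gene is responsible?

Most people would add an empty vector and more transformants, but neither settles this. Your insert may recombine with the chromosome and restart silenced downstream genes, potentially in every clone. Empty vector lacks that shared sequence.

The evidence for this mechanism is thin, so check directly. Run downstream RT-qPCR on your assayed cultures: wild type, mutant, vector control and rescued clones. Use junction PCR for integration and primers outside the cloned region for repair. Pellicles without downstream expression show your gene suffices. Restored expression leaves the responsible gene unidentified.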